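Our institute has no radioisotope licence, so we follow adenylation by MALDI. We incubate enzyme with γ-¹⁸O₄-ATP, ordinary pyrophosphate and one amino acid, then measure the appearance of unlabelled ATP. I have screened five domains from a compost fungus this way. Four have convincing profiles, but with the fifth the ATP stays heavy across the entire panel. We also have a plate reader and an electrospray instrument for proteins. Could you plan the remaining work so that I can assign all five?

Your readout shares a blind spot with the radioactive one: light ATP appears only when pyrophosphate drives adenylation backwards. The fifth domain may work well in the forward direction alone. Evidence on how often this happens is sparse, so test it before rebuilding anything.

1. Keep the four clear profiles. Those domains need no second screen.
2. Take the fifth through the complete panel by hydroxylamine trapping, which requires no back reaction. This is the step that matters most. Each 300 µL reaction should hold 75 mM Tris, 150 mM hydroxylamine, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM enzyme, with everything at pH 8. Include a blank without enzyme for each substrate and a control without amino acid. Allow 16 hours at 30 °C.
3. Mix in one volume of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Pellet the precipitate and read the iron-hydroxamate colour of the supernatant at 540 nm. Substrates that are already hydroxamates produce colour unaided, so examine those by MS.
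4. Subtract the blanks and calculate 100 × net signal / highest net signal, within this domain and assay only. Provisionally choose the top substrate if it stands well above the control. Endpoints merely rank candidates, so settle near ties with initial rates.
5. Prepare a version carrying its own phosphopantetheinylated thiolation domain. Incubate it with magnesium and about two equivalents each of the candidate and ATP, then measure it intact by electrospray. For n attached residues, the gain is n × (amino acid mass − 18.01 Da). Keeping substrate scarce matters because some domains attach several residues, hiding the peak for one.
6. Compare all five assignments with the peptide product, if known, allowing that one domain can contribute more than one residue.
7. If trapping is negative too, broaden the panel, check folding and revisit the boundaries. Including the upstream condensation domain may improve stability.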